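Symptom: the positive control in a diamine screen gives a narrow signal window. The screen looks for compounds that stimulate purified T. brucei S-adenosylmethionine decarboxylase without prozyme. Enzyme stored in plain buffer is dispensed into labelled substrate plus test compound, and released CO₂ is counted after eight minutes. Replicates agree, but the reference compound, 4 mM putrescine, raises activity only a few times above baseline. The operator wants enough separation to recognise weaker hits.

The likely cause is that the reaction finishes before activation does. Putrescine seems to act slowly on this protein despite the high dose.

To fix this, dispense substrate last, after enzyme has spent around two hours sealed at 37°C with putrescine. Treat buffer controls identically. Their activity reportedly stays the same, so the window should widen.

This timing is not firmly established, and other diamines may behave differently. Compare waits of 0, 30, 60, 120 and 180 minutes, and adopt one at which stimulation has levelled off while the baseline remains intact.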